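Seeing a tagged fungal protein in its proper compartment, a hasty reader would declare the tag harmless. Yet a small secreted protein can arrive there wholly inactive, while its counterpart from a related fungus tolerates the same tag in the same position. The reason for the difference is unknown.

An antibody can mislead in the opposite direction. Coupled to a particular short peptide, it still recognises its receptor, but also binds mouse dendritic cells without that receptor, because the peptide adheres to them. Both molecules pass an obvious check although an attachment has changed what they do.

**A worked example**

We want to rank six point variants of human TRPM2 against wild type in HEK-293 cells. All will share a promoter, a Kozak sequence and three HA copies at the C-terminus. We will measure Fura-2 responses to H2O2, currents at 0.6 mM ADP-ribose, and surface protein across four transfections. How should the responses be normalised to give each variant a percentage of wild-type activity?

Each measurement here combines two alterations, a mutation and a label, and even the reference carries the label. Such effects need not cancel in a ratio, since one can conceal or magnify the other. Surface protein is the reassuring check, like the fungal protein's location or the antibody's receptor binding.

This channel follows the fungal pattern of lost activity. C-terminal triple HA leaves it on the surface but removes nearly all of its H2O2 response and much of its ADP-ribose current, probably by interfering with the NUDT9H domain. The denominator would be small and noisy, and damaging variants could look like wild type.

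Repair the reference before choosing a calculation. Place a stop codon immediately after the first HA in all seven constructs, as one copy largely restores wild-type function. Complete recovery is unproven, so compare that reference with untagged channel at 0.2 and 0.6 mM ADP-ribose and matched calcium. Then divide peak currents by capacitance, subtract mock values from both readouts, and express each variant relative to single-HA wild type from the same transfection.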